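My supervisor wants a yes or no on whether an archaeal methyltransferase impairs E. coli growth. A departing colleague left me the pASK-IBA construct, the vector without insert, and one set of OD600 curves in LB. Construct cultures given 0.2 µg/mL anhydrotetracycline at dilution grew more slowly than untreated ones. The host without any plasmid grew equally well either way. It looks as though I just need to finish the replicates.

More replicates of that design would not settle it. The healthy host does not clear the inducer, because adding it so early can inhibit cells that merely carry the vector. Simply including a vector control is also insufficient: if it slows too, it could cover up whatever the enzyme does. I have to change when I induce.

I will start three separate cultures of each plasmid strain at OD600 0.05 and leave them untreated until 0.5. At that point, half of each gets 0.2 µg/mL anhydrotetracycline and half gets solvent, followed by readings every half hour for four hours.

My measure will be D = log2(OD after two hours / OD when treated), with ΔD being induced minus uninduced. If the methyltransferase gives a reliably more negative ΔD than the vector, the answer is yes. A null result would leave subtle effects open.

This timing is not established across strains. Should my vector-only curves still diverge, I will reduce the dose or wait longer, then check that the enzyme is still expressed.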